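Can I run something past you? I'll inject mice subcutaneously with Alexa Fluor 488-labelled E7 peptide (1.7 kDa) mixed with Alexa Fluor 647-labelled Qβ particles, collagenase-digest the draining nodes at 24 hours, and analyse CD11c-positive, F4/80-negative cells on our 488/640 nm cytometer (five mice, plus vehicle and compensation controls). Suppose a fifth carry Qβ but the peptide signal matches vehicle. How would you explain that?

I'd put it down to size: Qβ is delivered efficiently to node dendritic cells, and the free peptide isn't. At about 30 nm, the particles enter lymphatics readily, stay out of blood capillaries, and are retained and taken up in the node. A 1.7 kDa peptide diffuses away, enters the blood and is cleared quickly, and whatever goes by lymph mostly washes through. Mixing doesn't attach it to the particles.

Could the cytometer just be missing something so small? Well, it detects the dye, which is bright whatever the peptide's length, and Alexa Fluor 488 suits your laser and tolerates acidic endosomes. Green autofluorescence sets a floor, very roughly a few thousand dyes per cell, but a microgram of peptide is over 10¹⁴ molecules, so efficient uptake should clear that easily. Collagenase might trim surface peptide, but wouldn't reach internalised label. You could miss traces, though hardly substantial loading.

So I'd report that Qβ reached a fifth of these cells at 24 hours, with no detectable co-delivery of the unlinked peptide.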